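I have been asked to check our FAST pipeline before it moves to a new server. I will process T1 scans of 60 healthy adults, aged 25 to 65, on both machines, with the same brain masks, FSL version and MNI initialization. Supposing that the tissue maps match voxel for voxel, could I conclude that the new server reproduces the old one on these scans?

Both runs rest on one borrowed assumption, and fits can agree while compensating for the same mistake. A polymer film modeled as unable to slide, when it does, returns too low a viscosity however well the curve fits. Likewise, MNI initialization can skew FAST, apparently toward white matter. If I were building priors, I would need prior-free segmentations to avoid passing that on.

But the skew misleads only when I treat the output as true anatomy. My question is whether two machines return the same output from the same input. Both sets of maps may well be biased, and identical maps would still answer it.

So yes, I could. I will keep the MNI initialization, run both machines, subtract the maps, and report successful reproduction if every difference is zero.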